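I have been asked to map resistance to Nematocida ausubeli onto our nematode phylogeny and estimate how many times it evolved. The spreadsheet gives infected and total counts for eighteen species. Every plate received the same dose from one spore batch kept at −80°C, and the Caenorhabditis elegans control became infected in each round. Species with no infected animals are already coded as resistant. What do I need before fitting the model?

Every inferred origin depends on those zeros, and I cannot trust them yet. Frozen spores can lose the ability to infect a barely susceptible host while still infecting C. elegans, so the control does not settle this. The evidence for that loss is thin, but I can check directly. I will keep the positives and retest every negative species with never-frozen spores, plated on purification day alongside permissive and spore-free controls. Species that become infected get recoded as weakly susceptible. Until then, the zeros are unknowns, and the reconstruction waits.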